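How many things does one mutation break?

The R509H mutation in the kinase BRAF is meant to stop the protein pairing, and so reveal which drug responses need pairs. It also weakens the binding of some drugs, probably because the pairing surface and drug pocket move together. A lost response may partly reflect less bound drug.

Replacing all the aromatic residues in the floppy segments of the protein TDP43 prevents droplet formation and impairs RNA splicing. Yet two of those residues support splicing separately, and a narrower substitution prevents droplets while largely sparing splicing.

Each alteration does two kinds of damage, and the intended one gets all the blame.

Exercise.

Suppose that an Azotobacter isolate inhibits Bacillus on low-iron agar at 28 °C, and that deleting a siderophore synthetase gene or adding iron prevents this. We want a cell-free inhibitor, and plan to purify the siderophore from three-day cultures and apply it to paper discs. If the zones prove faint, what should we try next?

Solution. The compound was chosen because removing its machinery removes the activity. Machinery can serve several ends, so its loss may take other products with it. The deletion corresponds to the protein mutations, the siderophore to pairing or droplets, and a possible second antimicrobial to the overlooked function. Iron represses the same pathway, so adds no independent support. Simply purifying more siderophore could mean discarding more of the real inhibitor.

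In Pseudomonas putida, disabling synthesis of the siderophore pyoverdine can abolish a separate antimicrobial activity. In Azotobacter this is only a suspicion, and since even a smaller mutation would block the pathway, settle it chemically.

Check the siderophore's purity by HPLC and test doses spanning the producer's level, beside iron-saturated and solvent controls. Look for a low-iron medium giving siderophore without inhibition. Then extract active cells and supernatant with ethyl acetate, keep the aqueous phase, fractionate, and assay everything. Name the siderophore only if realistic doses reproduce the zone and the activity purifies with it.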